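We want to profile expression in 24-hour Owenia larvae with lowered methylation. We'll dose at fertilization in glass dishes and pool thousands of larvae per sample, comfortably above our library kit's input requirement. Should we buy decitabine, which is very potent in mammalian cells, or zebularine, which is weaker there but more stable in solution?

Best answer: RNA yield is the standard headache with tiny larvae, but your pools are ample. Look instead at where your ranking comes from. Compounds ordered by strength in one organism can change places in another, since strength is useful only at doses that the recipient can develop in.

Following the mammalian ranking would cost you your samples: decitabine prevents Owenia's first division.

Of the two, buy zebularine, with modest expectations. At 50 µM for 24 hours, it lowers methylation by about 4%, and roughly three quarters of larvae are small and immature but patterned. That preference is particular to Owenia, because cytidine analogs travel badly between invertebrates.

Order some GSK-3484862 too. It is effective and well tolerated in Nematostella, though unproven in annelids. Try it at 5 µM beside 10, 25, 50 and 100 µM zebularine, and measure methylation against solvent-treated siblings in three or more crosses. Keep the lowest dose that reliably reduces it while sparing the body plan, and calculate your replication from that reduction.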